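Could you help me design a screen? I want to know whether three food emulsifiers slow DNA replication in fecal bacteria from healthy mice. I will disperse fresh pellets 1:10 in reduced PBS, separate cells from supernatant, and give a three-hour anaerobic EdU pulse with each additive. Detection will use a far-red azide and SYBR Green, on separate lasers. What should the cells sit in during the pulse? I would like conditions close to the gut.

Many people would worry first about the dyes bleeding together, but green and far-red on separate lasers are easily distinguished.

I would think harder about asking cells to build something in a liquid that nobody has shown can feed them. When supplies run short, healthy cells look incapable, and a treatment has no response to change. Cultured retinal cells offer an example: red light raises their nitric oxide signal in buffer containing pyruvate, but does nothing detectable in buffer without fuel, possibly because respiration lacks input.

Your tempting choice is the saved supernatant, which is gut material but heavily diluted. Used alone, it gives essentially no labeled cells in three hours, probably because it cannot sustain replication. Even your untreated tubes would be blank, so you could miss a strong inhibitor.

Mix that supernatant 1:1 with autoclaved, reduced BHI broth containing hemin, which gives labeling similar to pure broth. Dilute the washed cells 1:10 into it and incubate with 20 µM EdU at 37°C. Before screening, check that untreated cells label clearly above a clicked no-EdU control, with a pure-broth tube alongside. Describe any inhibition as reduced replication potential in this mixture, since the assay does not measure replication inside the gut.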